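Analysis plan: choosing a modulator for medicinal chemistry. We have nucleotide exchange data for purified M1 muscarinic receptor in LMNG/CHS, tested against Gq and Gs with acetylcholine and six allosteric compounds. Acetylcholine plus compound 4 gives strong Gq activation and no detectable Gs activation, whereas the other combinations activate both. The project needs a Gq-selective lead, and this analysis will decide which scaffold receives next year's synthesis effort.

Before ranking scaffolds, repeat the comparison with the same receptor preparation in lipid bicelles. Test both G proteins with vehicle, acetylcholine, each compound and each combination, comparing responses with the bicelle vehicle baseline. Detergent, even with CHS, can remove one response under one ligand condition while sparing the rest, so strong Gq activation does not validate the missing Gs signal. If Gs activation returns, we will classify the loss as environment-dependent and give compound 4 no credit for it. If it stays absent in lipid and then in cells, we will advance the scaffold as selective.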